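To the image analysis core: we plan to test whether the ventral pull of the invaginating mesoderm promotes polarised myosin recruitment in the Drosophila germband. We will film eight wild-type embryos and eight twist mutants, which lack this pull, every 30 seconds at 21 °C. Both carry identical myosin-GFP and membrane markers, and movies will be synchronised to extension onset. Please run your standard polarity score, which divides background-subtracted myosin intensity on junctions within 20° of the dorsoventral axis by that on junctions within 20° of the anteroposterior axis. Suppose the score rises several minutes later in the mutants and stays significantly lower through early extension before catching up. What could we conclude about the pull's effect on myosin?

Your score compares two groups of junctions, chosen by the direction they point in each frame. It can therefore change because junctions gain or lose myosin, or because they turn into or out of those 20° windows. That matters here, since the force you are removing also stretches cells.

The imaging itself worries me little. Both genotypes have the same markers and temperature, the ratio cancels overall brightness, and 30 second frames can resolve a lag of several minutes. Eight embryos per group is reasonable if embryos are the replicates. Synchronisation could introduce an offset if the mutation shifts extension onset, but correcting that would still leave the meaning of the score unsettled.

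Consider what the pull does to the junctions being measured. Anteroposterior patterning enriches myosin at particular cell contacts, many of which start out oblique. A ventral stretch should rotate them towards the dorsoventral axis, carrying their myosin into your numerator, though results differ between labs on whether such rotation raises measured polarity. In twist mutants, the same contacts could recruit just as much myosin on the same schedule, yet remain outside the window until their own contraction straightens them. That could give a late rise, an early deficit and eventual recovery.

Tension promoting recruitment predicts the same curve. Rotation could also dilute the numerator with dim junctions, so I cannot infer the size or even the direction of the geometric contribution from the score alone.

I would conclude that losing twist delays myosin polarity measured against the embryo's axes, and I am confident that this result alone would not establish an effect on recruitment. I would add one analysis of the same movies, tracking individual junctions from before the pull and comparing their myosin gain per unit length between genotypes, matched for starting angle and position and timed from cephalic furrow appearance. Equal gains with different rotation would point to geometry. Slower gains in the mutants would support a role for the pull in recruitment, with the reservation that twist removes more than that force.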